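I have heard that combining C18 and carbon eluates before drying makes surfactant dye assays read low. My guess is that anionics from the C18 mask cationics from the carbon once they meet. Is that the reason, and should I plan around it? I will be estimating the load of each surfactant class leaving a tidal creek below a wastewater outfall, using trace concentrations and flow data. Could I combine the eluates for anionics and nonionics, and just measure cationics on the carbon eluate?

**Best answer:** Plan around the effect, but do not rely on that explanation. Combining before drying does lower readings in at least one estuarine water, sometimes leaving cationics undetected. It also lowers anionics and nonionics there, which your mechanism does not explain.

Your idea is plausible for cationics. SDS masks CTAC in the disulfine blue assay, C18 favours anionics, and carbon favours cationics. Still, nobody has shown that this causes the drop on pooling. Another possibility is that surfactant is lost while twice the solvent dries in one vial.

Your shortcut could therefore understate the anionic and nonionic loads, and it would omit any cationics held on C18.

Keeping the eluates apart guards against either cause. Dry each on its own, redissolve it in about 4 mL of water, and assay it for all three classes. Add the blank-corrected amounts, divide by the sample volume, and multiply by the corresponding flow. Masking can still occur within an extract, so the cationic concentration is a minimum whenever anionics accompany it. Base all three loads on the separate, summed measurements.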